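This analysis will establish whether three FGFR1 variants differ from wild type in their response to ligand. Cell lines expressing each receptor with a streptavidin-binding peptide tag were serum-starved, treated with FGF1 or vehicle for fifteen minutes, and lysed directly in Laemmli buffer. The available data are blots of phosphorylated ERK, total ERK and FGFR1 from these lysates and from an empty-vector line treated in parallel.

The FGF1 data will be analyzed in the standard way. FGF2 would be the preferred starting ligand if we were measuring recovery on streptavidin-agarose, which can retain FGF1 independently of receptor. These samples went straight from dish to sample buffer without meeting resin, so that background cannot arise.

We will divide phosphorylated ERK by total ERK, subtract the matching vehicle value, and express each response relative to wild type on the same blot. Receptor abundance and the empty-vector response will be reported alongside. No ligand change or bead control is needed.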